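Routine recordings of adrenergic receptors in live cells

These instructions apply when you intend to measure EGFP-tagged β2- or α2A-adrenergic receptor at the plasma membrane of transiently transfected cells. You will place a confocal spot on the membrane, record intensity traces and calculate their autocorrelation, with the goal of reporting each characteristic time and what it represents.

1. Include two diffusing populations from the outset. The decay around 1 ms looks like blinking but comes from movement inside the cell, and a blot without free EGFP does not rule it out.

2. Fit G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τ2D) + f/((1 + τ/τ3D)·√(1 + τ/(s²·τ3D)))] + G∞. This separates slow membrane motion (τ2D), fast interior motion (τ3D, share f) and photophysics (dark fraction T, τT about 5 µs). N is apparent particle number, s the calibrated axial-to-lateral ratio, and G∞ the baseline.

3. Look for flat weighted residuals, since adjusted R² barely distinguishes this model from one with extra blinking.

4. Repeat a few cells with the pinhole enlarged from 50 to 100 µm, keeping power fixed. Diffusion times lengthen, so accept blinking only if the fast time stays unchanged while the slow time rises.

5. Refocus toward the cytoplasm. Sampling more interior roughly doubles f from 0.2 without altering the diffusion coefficients.

6. After both checks succeed, enter the component as "fast intracellular diffusion", a name that holds whether its source is vesicular or soluble.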